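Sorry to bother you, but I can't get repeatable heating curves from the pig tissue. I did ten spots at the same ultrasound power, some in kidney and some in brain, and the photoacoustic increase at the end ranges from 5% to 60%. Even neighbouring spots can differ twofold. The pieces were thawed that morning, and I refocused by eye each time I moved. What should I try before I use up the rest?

My first suspect is refocusing by eye, since missing by a millimetre can change the heating considerably. Gas in thawed tissue comes next. Try these on one spare piece:

1. Locate the focus with a brief, weak sonication, then lock the transducer, light and detector together. Move only the sample, cut to uniform thickness.
2. Degas the tissue in saline under vacuum for 30 to 60 minutes. Jumpy curves suggest remaining bubbles.
3. Let it equilibrate in degassed saline and check its core temperature, because colder tissue gives larger percentage increases.
4. Heat one spot by a few degrees three times, cooling between, then try spots 5 to 10 mm apart. Scatter only between spots implicates positioning or tissue.

If any curves turn down before switch-off, compare initial slopes instead, since coagulation can lower the signal in brain near 780 nm. This varies between tissues and setups, so slice those spots to check.

Analyse kidney cortex and brain separately. If the scatter persists, switch to fresh tissue.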